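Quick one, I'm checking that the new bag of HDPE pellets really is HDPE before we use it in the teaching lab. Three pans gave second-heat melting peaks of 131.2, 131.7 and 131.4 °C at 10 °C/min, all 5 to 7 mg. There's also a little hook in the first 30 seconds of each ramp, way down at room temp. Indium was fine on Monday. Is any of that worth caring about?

No, that all looks fine, so go ahead and use the bag. A second-heat peak at 131 to 132 °C is typical of HDPE, and a 0.5 °C spread across three pans is good agreement. LDPE would melt around 105 to 115 °C, LLDPE around 120 to 125 °C and polypropylene homopolymer around 160 to 165 °C.

The hook is the normal start-up transient, as the sample and reference settle into the heating rate. It's far from the melting peak, so just keep it out of your integration. Save one of the curves as a reference for the class, since the students will probably ask about the hook too.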